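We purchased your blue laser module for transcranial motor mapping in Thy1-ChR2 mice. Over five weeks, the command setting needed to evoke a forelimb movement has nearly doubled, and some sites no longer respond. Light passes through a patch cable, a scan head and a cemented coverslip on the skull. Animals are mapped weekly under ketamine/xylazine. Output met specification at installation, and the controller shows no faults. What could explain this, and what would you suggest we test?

The likeliest explanation is that less light is reaching cortex, through either clouding of the skull and cement or loss in the patch cable. A fault-free controller doesn't confirm delivered power, so measure that first.

Using laser eyewear and a power meter set to your wavelength, take readings at a fixed command at the module, after the cable and at the sample. Compare them with any installation values. Low module output calls for a service request with those readings. Loss across the cable calls for inspecting and cleaning the connectors, then trying a spare. Loss across the scan head suggests dirty or misaligned optics. Check focus and spot size too, since a wider spot raises thresholds at unchanged power.

If delivery is normal, inspect the window for blurred vessels, bubbles or lifting cement, especially over unresponsive sites. Clean the coverslip, and replace it if needed and your protocol allows.

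Anesthesia is the other main candidate, because motor thresholds depend strongly on depth. Dose by current weight, maintain 37°C, and retest one reference site throughout the session. Sites that return as anesthesia lightens implicate depth.

Should the cause remain unclear, map a freshly prepared mouse. Normal thresholds point to the older preparations, including possible tissue damage, so avoid raising power further. Logging thresholds in milliwatts at the sample will make future drift easier to catch.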